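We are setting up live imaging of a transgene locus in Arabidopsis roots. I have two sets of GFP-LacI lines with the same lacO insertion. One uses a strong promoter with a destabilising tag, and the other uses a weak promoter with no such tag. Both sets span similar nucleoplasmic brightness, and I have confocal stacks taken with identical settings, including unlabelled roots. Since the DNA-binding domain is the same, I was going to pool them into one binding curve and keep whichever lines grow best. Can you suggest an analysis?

A spot forms as proteins land on operators, and it stays steady when arrivals balance departures. Molecules depart by dissociating or by being degraded in place, so Kd,app = (koff + kdeg)/kon, using the dissociation, degradation and association rate constants. Your destabilised lines may therefore have far emptier arrays at the same nucleoplasmic brightness. Analyse the sets separately.

Subtract autofluorescence, then integrate each background-subtracted spot and a ring around it. Find the plateau where spots stop brightening as the ring brightens, and assume it represents N molecules, two per operator, counting every array copy in the spot. Calculate free concentration as C = N × (ring/plateau)/(ring area × depth of field × Avogadro's number), with volume in litres. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every nucleus is saturated, report only an upper bound. If a set never levels off, do not treat its brightest spots as full.

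Plan on keeping the stable line with the lowest expression near saturation. Tenfold or larger differences are plausible, but that figure comes from one degron in yeast, so rely on your own curves.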